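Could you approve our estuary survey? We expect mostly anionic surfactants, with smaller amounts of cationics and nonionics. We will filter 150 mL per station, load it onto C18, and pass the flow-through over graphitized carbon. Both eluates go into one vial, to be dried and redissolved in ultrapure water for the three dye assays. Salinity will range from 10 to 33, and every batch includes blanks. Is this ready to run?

The salinity range would bother most reviewers, but extracting and redissolving in ultrapure water keeps the bulk of the salt out of your colour reactions.

My concern is the step that collects unlike substances into one test solution. Enriching a target along with its neighbours can make it harder to see, because they obstruct a reaction that runs freely with pure standards. People studying diatoms meet this when enzymes fail to detect a secreted sugar polymer in concentrated medium, possibly because other polymers inhibit them.

Your obstructing neighbours are the anionics. They mask cationics, probably by pairing with them, and at fivefold excess can hide them completely. You could report a contaminated estuary as free of cationics. Those cationics can meanwhile exaggerate nonionic readings.

Please change the single vial before you start. C18 mainly collects anionics and carbon mainly cationics, so pooling throws away a separation you have already made. Elute each with 8 mL of acetonitrile into its own vial, dry, and redissolve in 4 mL of water. Because the split is incomplete, assay all three classes in both extracts, and spike replicates with cationic standard to look for residual masking. For each class, multiply each extract's concentration by its volume, add the two amounts, and divide by 150 mL.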